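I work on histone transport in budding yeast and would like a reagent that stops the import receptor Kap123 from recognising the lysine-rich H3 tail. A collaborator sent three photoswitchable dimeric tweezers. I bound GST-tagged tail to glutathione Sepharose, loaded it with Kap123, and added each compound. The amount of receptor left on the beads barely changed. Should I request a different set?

Retest these first. Such tweezers can bind glutathione Sepharose, hiding real activity, and may also fail to dislodge a receptor that is already tightly bound.

Work without beads, using fluorescence anisotropy. Give 50 nM dye-labelled H3 tail peptide a fixed preincubation with 20 µM compound, then titrate Kap123 to saturation without diluting either. Fit the curves and choose the largest reproducible ratio of apparent KD to solvent-control KD. This approach has little testing beyond one protein pair, so first confirm that your peptide alone gives a saturable binding curve.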